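An hour at 65 °C, followed by a chemical inhibitor, is supposed to silence a mouse's own phosphatases so that an introduced one can report gene expression. Yet I read that kidney extracts can stay highly active, through an enzyme that is unidentified. The reporter then seems to be expressed where it isn't.

My other reading concerned a Toxoplasma strain that needs added uracil to grow in culture. It passes for non-replicating, but it can multiply slowly in immunodeficient mice without reverting, probably on traces of the host's uracil. The mechanisms differ, but both times something suppressed gets counted as absent.

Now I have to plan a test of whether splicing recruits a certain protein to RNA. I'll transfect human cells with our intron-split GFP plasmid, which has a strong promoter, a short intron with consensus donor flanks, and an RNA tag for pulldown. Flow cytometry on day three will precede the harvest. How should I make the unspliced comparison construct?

Whatever I build will be my definition of zero. A small disabling change often leaves some function, and abundant material can make that remainder count. A damaged donor would be my heated extract, and its good flanks could sustain it as traces of uracil may sustain the parasite, probably by preserving pairing with the splicing machinery's U1 RNA. If both constructs splice and both bind the protein, I could wrongly decide that recruitment doesn't need splicing. Unlike the kidney background, though, this is something I can design away.

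What is known for this kind of reporter, from just one intron, is that changing either "invariant" donor base leaves a substantial fluorescent population when the flanks match consensus. Switching it off takes both donor bases, or one plus a flank. I'll change both, transfect the mutant and parent in parallel with a transfection marker, and record intensity as well as percent positive. Since my question concerns the RNA itself, I'll also check by RT-PCR that the mutant stays unspliced before I run the pulldown.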